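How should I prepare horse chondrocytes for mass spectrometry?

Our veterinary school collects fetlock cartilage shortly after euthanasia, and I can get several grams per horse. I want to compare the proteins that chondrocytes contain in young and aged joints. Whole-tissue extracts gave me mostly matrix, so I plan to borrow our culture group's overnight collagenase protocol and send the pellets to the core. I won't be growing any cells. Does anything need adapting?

Best answer: Yes. Lightly fix the cartilage before it meets any enzyme. Live chondrocytes spend the night reacting to isolation, and a stress protein such as HMOX1 can climb around a hundredfold. Your age effect could partly reflect how old and young cells cope with digestion. A quicker digest with a translation blocker still allows signaling and degradation, so short-lived proteins drain away.

1. Put about 1.5 g of freshly cut fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then rinse in PBS. Avoid the 4% histology solution, whose heavier crosslinking may hamper cell release and extraction.
2. Prepare high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin for both enzymes.
3. Incubate at 37°C in 0.1% pronase for 1 hour, then in 0.1% type I collagenase overnight with agitation.
4. Filter at 100 µm and spin at about 300 × g for 5 minutes. Wash out serum and enzymes thoroughly with PBS, snap-freeze and keep at −80°C.
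5. Lyse in 5% SDS and 50 mM triethylammonium bicarbonate containing protease inhibitors and nuclease. Reduce, alkylate, acidify and load onto S-Trap columns. Add trypsin at 1:10 by weight for 2 hours at 47°C.
6. Run data-independent acquisition. About 7,000 proteins is a reasonable target.

Confirm that this works on your material by halving cartilage from several horses and fixing one half before digestion and the other after. Run paired tests on log2 intensities, requiring a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05. The halves fixed first should keep BNIP3 and CDKN1C and contain far less HMOX1, NOS2 and MMP3. Otherwise, fix sooner and cut smaller.

Report the result as an approximation of the joint. Its match to undigested tissue is unverified at the protein level, and the enzymes can still clip surface proteins.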